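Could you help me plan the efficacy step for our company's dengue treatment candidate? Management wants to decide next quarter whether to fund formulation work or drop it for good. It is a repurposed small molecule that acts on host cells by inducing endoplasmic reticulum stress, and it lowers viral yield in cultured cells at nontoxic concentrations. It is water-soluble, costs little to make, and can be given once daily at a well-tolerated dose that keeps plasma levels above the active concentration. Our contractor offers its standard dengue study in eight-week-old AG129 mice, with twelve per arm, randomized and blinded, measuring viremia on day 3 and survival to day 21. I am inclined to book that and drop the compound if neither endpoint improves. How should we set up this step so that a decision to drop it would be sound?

A negative result justifies dropping the compound only if it had a fair chance to work in that animal. Your dosing information makes inadequate exposure unlikely, provided it applies to mice. Nonspecific cell killing is a poor explanation for the culture result, since the concentrations were nontoxic. Randomization and blinding address bias, and twelve per arm is reasonable for a substantial effect.

Could more ER stress help the virus? Dengue exploits parts of the unfolded protein response, so that is possible, but yield falls at your active concentrations, which argues against it being the dominant effect.

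The harder issue is what turns that stress into less virus. It could act directly, by slowing translation or disrupting viral protein folding. But ER stress can also amplify interferon production, and AG129 mice lack receptors for both type I and type II interferon. If your compound works by strengthening that response, it could fail in these mice yet work in an interferon-competent host. Both endpoints would then be negative for the same reason. This is an inferred risk, but nothing you describe excludes it, and the model's routine use does not either.

I would therefore hold the booking for a few weeks and repeat the yield assay in interferon-competent cells where the compound works, with and without deletion or blockade of the type I and II receptors. Compare full concentration-response curves, with viability measured alongside, and confirm that added interferon no longer protects the blocked cells.

If activity persists, book the standard study and treat failure on both endpoints as grounds to stop. If activity disappears or weakens markedly, AG129 cannot support that decision. Base it instead on infected primary human macrophages or dendritic cells from several donors, at achievable unbound drug concentrations.

I cannot confidently predict which result you will get, but I am confident that an AG129 failure alone, without this check, would be insufficient reason to drop it for good.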